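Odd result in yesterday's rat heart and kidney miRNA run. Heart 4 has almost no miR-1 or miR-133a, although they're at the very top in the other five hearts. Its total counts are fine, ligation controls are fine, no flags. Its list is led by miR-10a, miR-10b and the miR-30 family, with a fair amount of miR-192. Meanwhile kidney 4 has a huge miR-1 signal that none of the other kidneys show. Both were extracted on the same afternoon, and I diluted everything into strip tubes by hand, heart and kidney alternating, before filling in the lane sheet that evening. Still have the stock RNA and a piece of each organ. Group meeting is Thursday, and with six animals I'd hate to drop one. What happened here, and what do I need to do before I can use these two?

Heart 4 and kidney 4 were almost certainly swapped. miR-1 and miR-133a mark muscle, while miR-10a, miR-10b and miR-192 with abundant miR-30 are typical of kidney. The alternating strip tubes or the lane sheet are the likeliest places, followed by mislabeling at extraction. You probably won't lose the animal, but confirm the swap independently before relabeling.

1. Correlate both lanes with the other ten using log counts. Each should sit squarely with the opposite tissue, and kidney 4 should also have high miR-133a and little miR-10b. If either has both signatures, suspect mixing, which relabeling can't fix.

2. Check the strip labels, loading order and lane sheet, if you still have them. A documented entry error may settle it, and it's worth checking that the neighboring samples are in order, since a swap between two hearts would be invisible.

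3. Run RT-qPCR on both stocks for miR-1 and miR-10b or miR-192, with a known heart and kidney alongside. Myh6 and Umod work too if mRNA assays are easier to get. This takes about half a day, and the differences should be many cycles.

4. If the stocks match their labels, the swap happened at dilution or afterward. Reassign the two lanes, provided their profiles are clean and the other positions check out. A rerun from stock is the most secure option if any doubt remains.

5. If the stocks are reversed, the error happened at or before extraction. Check the saved tissue and re-extract from it, rerunning both if you can't establish that the originals came from animal 4. Do the same if the stocks look mixed.

Keep the raw files unchanged, record the correction and its evidence, and redo any normalization done within tissue. For Thursday, show the clustering and the results with and without animal 4, calling the reassignment provisional if the qPCR isn't back. Next time, fill in the lane sheet first and give each tissue its own strip.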